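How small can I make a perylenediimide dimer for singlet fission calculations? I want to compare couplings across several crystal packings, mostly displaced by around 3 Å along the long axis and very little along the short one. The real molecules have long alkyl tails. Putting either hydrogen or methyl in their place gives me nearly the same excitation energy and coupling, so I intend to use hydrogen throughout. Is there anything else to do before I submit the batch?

Your two models can agree because they omit the same atoms. At those displacements, hydrogens beyond the tail's first carbon can sit against the other molecule's π system. They hardly affect excitation energies, but can raise or lower the coupling, sometimes by about a factor of two. No single scaling factor repairs that.

Look at every untrimmed dimer. Wherever a tail approaches the partner's core, keep it through the contact, and never cut below ethyl. Leave the retained atoms pointing as they do in the crystal, and keep the stacking geometry fixed.

Recalculate for both exciton combinations, with both charge-transfer configurations mixed separately into the initial singlet and final triplet pair. Use V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²), where H is the Hamiltonian and S the overlap.

The convergence test that counts is against the complete tail, once per packing with contacts, at a level you can afford. Do run it, because the ethyl guideline rests on sparse calculations. Add carbons if it fails, and treat packings separated by no more than the residual error as unresolved.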